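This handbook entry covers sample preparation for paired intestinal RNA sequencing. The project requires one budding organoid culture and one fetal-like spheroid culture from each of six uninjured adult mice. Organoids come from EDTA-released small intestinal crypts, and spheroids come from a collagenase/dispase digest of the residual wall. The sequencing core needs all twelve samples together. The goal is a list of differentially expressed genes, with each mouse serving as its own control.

Every pair depends on an adult wall digest, which fails in most mice when embedded directly. Treating it like the crypts could leave only about two pairs to sequence.

1. Plate crypts in domes, since they need no attachment period.
2. Seed washed digest in 250 µL liquid EGF/Noggin/R-spondin medium (ENR) onto 150–200 µL set Matrigel per 24-well. Liquid lets cells reach the surface.
3. Wait one hour at 37°C, because attaching before coverage makes most or all mice productive.
4. Aspirate gently and set 100–150 µL Matrigel on top to enclose the attached cells.
5. Give 500 µL ENR with 10 µM Y-27632 for 48 hours, then basal medium, because prolonged ENR shrinks spheroids.
6. Passage clear cysts in domes to shed mesenchyme. Assess purity by microscopy and epithelial markers, as spheroids themselves express some mesenchymal genes.
7. Interpret hits cautiously, since lineage, cell state and medium may all contribute.

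Supporting evidence comes from one lab, so try both seeding formats on a few digests before booking sequencing.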